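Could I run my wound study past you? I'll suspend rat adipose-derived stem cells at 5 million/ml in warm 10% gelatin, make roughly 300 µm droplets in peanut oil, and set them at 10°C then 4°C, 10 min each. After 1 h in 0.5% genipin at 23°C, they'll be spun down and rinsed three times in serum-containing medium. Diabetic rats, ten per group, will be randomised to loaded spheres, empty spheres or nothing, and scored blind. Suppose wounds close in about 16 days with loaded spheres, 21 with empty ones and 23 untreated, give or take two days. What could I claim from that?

You could claim that the cell-loaded spheres speed wound closure in these diabetic rats, by about five days compared with empty spheres and seven compared with no treatment, and that including the cells accounts for most of the benefit.

Taking your two days as a standard deviation, ten rats per group gives a standard error of about 0.9 days for each difference. The five-day advantage then has a 95% confidence interval of roughly three to seven days, which is convincing, particularly with randomisation and blind scoring. The two days between empty spheres and nothing is borderline and may not survive correction for three comparisons, so I would call the effect of gelatin alone suggestive.

I did wonder whether the cells would survive the preparation. The oil only touches the outside of aqueous droplets, and twenty minutes of chilling is routine handling. Genipin is the harshest step, since 0.5% is about 22 mM, more than cells tolerate in prolonged culture. However, the exposure is one hour at room temperature, the concentrated gelatin offers plenty of competing amines, and the serum rinses remove and quench what remains. Some cells may be lost, especially near the surface.

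Would that alter your claim? Losing cells would be expected to shrink the advantage over empty spheres, yet you would still have five days. Both kinds of sphere go through the same oil, chilling and genipin, so those cannot explain the gap either. Whatever fraction survives, the preparation made with cells works better than the one made without them. Closure times do not tell you whether that happens through engraftment or released factors, but the efficacy claim does not depend on it.

I would analyse one closure time per rat, using ANOVA with Tukey comparisons if all wounds close, and lead with 16 versus 21 days, a reduction in healing time of about 24%.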